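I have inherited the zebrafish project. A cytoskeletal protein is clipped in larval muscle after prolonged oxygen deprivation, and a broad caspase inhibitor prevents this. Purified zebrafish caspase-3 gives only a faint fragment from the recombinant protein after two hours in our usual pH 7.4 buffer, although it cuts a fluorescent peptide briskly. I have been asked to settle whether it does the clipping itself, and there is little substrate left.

My first thought was to add more enzyme, but oxygen-starved muscle acidifies, and a dose series at 7.4 could miss what happens there. The peptide only tells me that the enzyme is active. Caspase-8 is a useful warning: it cuts gasdermin E weakly in standard buffer but much better at pH 6.5, at caspase-3's own Asp270 site, and seems to bypass caspase-3 in acidified cells. That evidence is thin, and my pair may differ, so I need to test it.

I will adjust one MES/HEPES buffer to pH 7.4, 7.0 and 6.5 at the assay temperature. Each gets 2 µM substrate with and without 100 nM enzyme, sampled at 0, 30 and 120 minutes. At 6.5, an inhibitor and a mutation of the suspected site should each abolish the fragment. At both extremes, I will also run my enzyme on a known substrate and, if available, an established protease on my protein.

After comparing fractions cleaved on one gel, I will measure pH inside the deprived muscle cells and run my dose series at that value.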